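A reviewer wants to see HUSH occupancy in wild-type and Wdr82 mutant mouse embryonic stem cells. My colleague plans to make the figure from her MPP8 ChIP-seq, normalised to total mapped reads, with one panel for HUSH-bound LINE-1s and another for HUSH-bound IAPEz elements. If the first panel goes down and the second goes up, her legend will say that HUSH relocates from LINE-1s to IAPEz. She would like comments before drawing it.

The LINE-1 panel is sound, since MPP8 and TASOR drop together there after WDR82 loss. The relocation claim would be backwards at IAPEz. In these cells, those elements show relatively more MPP8, a shared subunit, while losing TASOR, which defines HUSH.

She should add TASOR ChIP-seq for wild type and mutant and base the occupancy panels on it. If that cannot be done before resubmission, she should title the second panel "Relative MPP8 signal", tell the reviewer that HUSH occupancy at LTRs and TRIM28-bound sites remains unresolved, and delete the sentence about relocation.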